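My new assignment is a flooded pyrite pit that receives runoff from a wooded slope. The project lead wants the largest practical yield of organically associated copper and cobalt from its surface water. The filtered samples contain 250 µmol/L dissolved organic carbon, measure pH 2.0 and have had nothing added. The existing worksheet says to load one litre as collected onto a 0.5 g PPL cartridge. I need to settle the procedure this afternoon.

Loading water as collected gives poor yields when it is fresh and around pH 8. The organic ligands are then largely charged and slip through PPL with their metals, which is why I would normally acidify a river sample.

This pit is already at pH 2.0. Its ligands are as protonated as that adjustment would make them, so extra acid has no job to do. I will follow the worksheet.

After setting aside water for carbon and total metals, I will prepare the sorbent with methanol and 0.01 M HCl and slowly load the unadjusted litre. That applies 0.25 mmol carbon, about half the cartridge's allowance. Two cartridge volumes of 0.01 M HCl, nitrogen drying and elution with 3 mL methanol come next. I will weigh the eluate, evaporate a known portion and sonicate the residue in rhodium-spiked 1 M nitric acid for ICP-MS.

The blank-corrected values will go into the report as metal extractable by PPL at the water's own pH of 2.0.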